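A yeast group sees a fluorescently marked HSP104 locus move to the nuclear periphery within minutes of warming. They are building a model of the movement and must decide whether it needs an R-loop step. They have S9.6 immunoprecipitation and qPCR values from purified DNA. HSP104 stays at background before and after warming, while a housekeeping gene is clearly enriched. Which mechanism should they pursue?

Most people would first drop R-loops from the model. But signal reflects hybrids formed multiplied by the fraction surviving extraction. That fraction may approach zero at a newly induced gene while staying high at the control, so background signal excludes nothing.

Capture must therefore precede extraction. Crosslink warm cells expressing tagged RNase H1, immunoprecipitate it (R-ChIP), and look for enrichment above unwarmed, warmed empty-vector and intergenic controls. Because occupancy is indirect and the instability only inferred, also test whether movement increases in a THO mutant and decreases with RNase H1 overexpression before choosing a mechanism.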